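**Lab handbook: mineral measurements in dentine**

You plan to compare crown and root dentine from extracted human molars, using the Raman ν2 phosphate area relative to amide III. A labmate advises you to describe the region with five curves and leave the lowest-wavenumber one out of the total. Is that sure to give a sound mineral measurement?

In bone, skipping that step counts an organic shoulder near 393 cm⁻¹ as mineral and raises the ratio. So yes, excluding it is right where it is established, namely in human maxilla, human femur and bovine cortical bone at 633 nm. Success in dentine is not assured, and the fit has not been weighed experimentally against simpler processing.

1. Examine an averaged, high-resolution dentine spectrum at 380–410 cm⁻¹ to see whether the overlap occurs in your teeth.
2. Keep baseline anchors off that stretch, because anchoring on a shoulder can subtract phosphate.
3. Fit 375–500 cm⁻¹ with four phosphate Gaussians and a fifth near 392 cm⁻¹, so that the shoulder has its own area.
4. Add only the first four. Call the total an estimate, since it may include organic signal lying under the band.
5. Run deproteinised bone identically, and adjust the baseline or fit if its fifth area is appreciable, because it should be almost zero.
6. Test stability on individual spectra, since noise can unsettle overlapping curves. If the fit holds, use it throughout. Otherwise, integrate 410–460 cm⁻¹ for all teeth.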